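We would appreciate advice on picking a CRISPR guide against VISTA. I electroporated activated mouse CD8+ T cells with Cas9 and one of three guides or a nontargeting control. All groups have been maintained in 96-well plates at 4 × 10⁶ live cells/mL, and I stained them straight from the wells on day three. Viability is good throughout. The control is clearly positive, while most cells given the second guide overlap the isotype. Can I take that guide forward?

Yes, you can read this in the ordinary way. VISTA staining becomes misleading when mouse CD8+ blasts are reseeded below around 3 × 10⁶/mL, because even unedited cells then lose it from their surface within a day. Yours were held at 4 × 10⁶/mL until staining, and the positive nontargeting control confirms that the culture supported expression. There is no reason to alter your conditions or repeat the experiment at other densities.

Gate on live, single CD8+ cells and apply one VISTA gate, set from the isotype, to every sample. For each guide, estimate the fraction that lost expression as one minus its percentage positive divided by the control's percentage positive. Look at the histograms too, to see how large a positive population remains.

Next, amplify and sequence the target site to confirm editing, and repeat with cells from another mouse. Take the second guide forward if those checks agree. Keep another effective guide for later functional work, to help rule out off-target effects.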